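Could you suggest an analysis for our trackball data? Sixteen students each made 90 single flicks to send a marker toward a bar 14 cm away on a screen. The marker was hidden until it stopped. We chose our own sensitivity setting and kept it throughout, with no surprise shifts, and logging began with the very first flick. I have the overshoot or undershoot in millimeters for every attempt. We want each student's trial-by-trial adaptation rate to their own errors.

Your logs include the period when students were learning your sensitivity setting. Its large, same-signed misses would bias a 90-flick estimate downward, especially for students who guessed badly, so my plan centers on finding where each one settles.

First, take flicks 81–90, then 80–90, and onward to 1–90. For every candidate, fit only an intercept to the signed errors, using bisquare weights. Calculate 2·t(0.975, n−1) times its standard error, with n the number of flicks, and select the candidate that minimizes this confidence interval width.

Second, use only those flicks to robustly regress e[t+1] − e[t] on e[t], including an intercept. Tabulate the negated slope, its confidence interval and the starting flick.

Third, inspect all sixteen plots. A winner is always selected, so flag any that is very brief, drifting or away from zero. Validation has mostly been on simulated data, so also try dropping a few more flicks and confirm that the rate holds.

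Last, shuffle each selected segment for a baseline. The rate is an index, and random scatter alone puts it near one.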